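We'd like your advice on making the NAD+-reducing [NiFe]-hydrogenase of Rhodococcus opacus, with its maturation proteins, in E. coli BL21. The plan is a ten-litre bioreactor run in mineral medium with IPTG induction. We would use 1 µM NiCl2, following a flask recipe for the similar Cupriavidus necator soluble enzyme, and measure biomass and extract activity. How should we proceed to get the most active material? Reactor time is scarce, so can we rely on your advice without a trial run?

A single run at 1 µM could make your construct look poor when it was merely short of nickel. That dose suffices for the C. necator soluble enzyme in M9 autoinduction, but you can't count on it for another enzyme or a bioreactor. Simply adding more is no safer, since 25–100 µM gives that enzyme no gain or a loss. Meanwhile, the IPTG-induced C. necator regulatory enzyme gains up to 100 µM, although replication is slight. Labs' results differ, and the cause is unresolved.

You can rely on the procedure for choosing a dose, and on the C. necator soluble enzyme's behaviour under its own conditions. Your dose and induction scheme need a trial.

1. Confirm in flasks that IPTG gives active enzyme. On thin evidence, it gives only inactive subunits of the C. necator soluble enzyme, so try autoinduction alongside it.
2. With your chosen medium and induction, grow triplicates at 0, 1, 25, 100 and 500 µM NiCl2. This is the step that sets your dose.
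3. Check several harvest times and record final optical density.
4. Try lysis under argon with 50 mM succinate. The combination stabilizes the C. necator enzyme, but confirm that it suits yours.
5. Assay H2-dependent NAD+ reduction anaerobically and express it per milligram of protein. Include 5 µM NADH, which removes the C. necator enzyme's activation lag, and inspect your own traces.
6. If all doses disappoint, review induction, iron, harvest and lysis. Try the permease HoxN1 with a new dose series, bearing in mind that its two- to threefold benefit is known for the C. necator soluble enzyme.
7. Check the dose response under reactor conditions, since flasks may not predict it.

Hold the production run until then. Keep 1 µM if activity peaks or levels off there, and otherwise use the lowest dose that gives full activity with acceptable biomass.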